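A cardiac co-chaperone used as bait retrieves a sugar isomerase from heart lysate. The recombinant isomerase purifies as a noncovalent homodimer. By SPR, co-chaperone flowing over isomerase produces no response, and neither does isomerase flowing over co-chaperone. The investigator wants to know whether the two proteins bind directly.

Mass action favors monomers in dilute lysate and dimers in concentrated stocks. A bait recognizing the dimer interface could therefore succeed on beads yet fail in both SPR orientations.

To expose that interface, couple the isomerase lightly, aiming for one tether per dimer. Pulse with 10 mM glycine for 30–60 seconds, stepping from pH 3 toward 2. Losing one of two equal masses must halve the immobilized signal. Confirm this in running buffer, then reinject bait. Specific, concentration-dependent binding keeps the hit. Precedent is thin, but rejection requires a negative on that halved surface.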